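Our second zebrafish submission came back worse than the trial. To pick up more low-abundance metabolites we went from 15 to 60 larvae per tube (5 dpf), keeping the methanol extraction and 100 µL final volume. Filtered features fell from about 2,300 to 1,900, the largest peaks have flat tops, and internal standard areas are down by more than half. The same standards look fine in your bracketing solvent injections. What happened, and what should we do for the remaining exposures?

The extracts were almost certainly too concentrated. Four times the material in the same volume saturated the largest peaks and suppressed ionization, burying the weak features you wanted. Normal standards in solvent show that the instrument is fine. Poorer extraction may have contributed, since the same methanol had to handle more tissue and water.

Before harvesting the remaining exposures, I'd do the following:

1. Have us run leftover extract undiluted and at two-, four- and eightfold dilution. If standard areas recover after correcting for dilution, suppression is confirmed. If they stay low and were added before extraction, suspect recovery, and compare spikes added before and after extraction.
2. Return to 15 larvae per 100 µL for now, and also test one, two and ten. On a sensitive instrument, one 5 dpf larva can give as many filtered features as a pool, though this varies between labs. Choose the loading with the most features that scale with dilution and no flat tops.
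3. Put spare larvae into more replicate tubes, removing as much water as possible before freezing. If singles retain the metabolites you need, use 8 to 12 individually scored larvae per group and pool only for QCs, since pools blend affected and normal animals. For any already frozen in sixties, scale up both methanol and final volume fourfold.

The second submission can probably be rescued by reinjecting at fourfold dilution, but don't quantify from the clipped peaks. If particular low-abundance metabolites are still missing, send us the list, because a targeted method, lipid cleanup or HILIC separation will help more than extra larvae.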